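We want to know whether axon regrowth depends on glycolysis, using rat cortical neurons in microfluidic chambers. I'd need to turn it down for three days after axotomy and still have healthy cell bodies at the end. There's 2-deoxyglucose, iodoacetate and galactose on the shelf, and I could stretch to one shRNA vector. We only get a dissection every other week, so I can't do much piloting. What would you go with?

I'd use 2-deoxyglucose (2DG) in the axonal compartment only, which tests local glycolysis while keeping the cell bodies fed. Build the pilot into your first experiment:

1. Axotomise at about day 7 to 10, leaving the somata in their usual medium.
2. Give the axons medium with 10 mM glucose, 2 mM pyruvate and 0, 5 or 20 mM 2DG, balancing osmolarity with mannitol. The two sugars compete, so Neurobasal's usual 25 mM glucose would blunt the effect, while pyruvate keeps mitochondria supplied. Don't scale both sugars down, since the same ratio can become toxic to neurons at low glucose. Isolated axons may differ, so check tolerance in step 5.
3. Keep about 50 µl more on the somatic side to oppose diffusion, and restore this daily when refreshing the treatment.
4. Run a parallel arm with glucose-free medium, 10 mM galactose and pyruvate. Since 2DG also disrupts glycosylation, agreement between the two is much more convincing.
5. Image regrowth daily and finish with Hoechst and propidium iodide on the somata. Include uncut, treated chambers to distinguish failed regrowth from axon toxicity. If these degenerate, try more glucose.

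Aim for three chambers per condition, repeated over three dissections. If regrowth is unaffected, try galactose plus pyruvate on both sides, because the somata may be supporting their axons.

Skip iodoacetate, which reacts with many thiols and is likely to kill neurons over three days. Save the shRNA for confirming a positive result, using a lentivirus against glucose-6-phosphate isomerase about a week before axotomy.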